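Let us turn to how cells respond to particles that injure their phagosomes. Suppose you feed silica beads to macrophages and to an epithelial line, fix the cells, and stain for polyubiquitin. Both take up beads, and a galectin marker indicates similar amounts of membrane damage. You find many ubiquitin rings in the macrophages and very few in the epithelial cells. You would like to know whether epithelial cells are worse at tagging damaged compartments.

First ask whether you could see the tag. The antibody also labels cytosolic polyubiquitin, and galectin tells you nothing about that background.

With Legionella, intact mouse marrow macrophages and U937 cells usually show about 55–80% positive vacuoles. Labs disagree over masking in U937, and for beads it is untested, so check for yourself.

Begin with intact cells, comparing damaged and undamaged phagosomes as you would wild-type and dotA vacuoles. Keep imaging identical and unsaturated. Would a macrophage rim's extra brightness show against epithelial cytosol? If your controls separate, count.

If glare hides the positives, withhold judgment. Gently break both cell types in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Spin out the nuclei, deposit the supernatant on coated coverslips by centrifugation, fix and stain. Score at least 100 membrane-enclosed beads per replicate against undamaged phagosomes, checking that macrophage scores hold and negatives stay negative.

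If the gap closes, suspect masking. Otherwise, explore the biology, remembering that damaged phagosomes may be lost during handling.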